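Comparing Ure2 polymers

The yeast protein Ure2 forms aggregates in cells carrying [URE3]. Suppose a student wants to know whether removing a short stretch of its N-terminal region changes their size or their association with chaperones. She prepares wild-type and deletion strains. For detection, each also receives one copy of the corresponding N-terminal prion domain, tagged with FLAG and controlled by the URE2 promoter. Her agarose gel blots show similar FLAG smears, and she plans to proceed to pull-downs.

The FLAG tag sits on a separate fragment that lacks the folded domain. Because this fragment assembles with the protein under study, it may change the aggregates it reports on. With Sup35, such a fragment can abolish a mutation's size effect despite single-copy expression, a native promoter and a matching mutation. That evidence is limited to one deletion and does not establish the same behaviour for Ure2, so the student must check her own system.

The essential first step is to omit the fragment. Compare tracer-free wild-type and deletion strains by semi-denaturing agarose electrophoresis, at matched Ure2 levels, using an antibody that recognises both proteins equally. Conclusions about the deletion rest on this result, whether or not it shows a shift.

Second, provide a handle for pull-downs by tagging full-length Ure2 of each genotype, confirming that it functions and maintains the prion.

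Third, run tagged and tracer-free pairs side by side. An acceptable tracer preserves both the direction and the approximate extent of any difference. If only the original strains are available, report no detectable difference in the presence of the fragment.

Fourth, correct binding for unaggregated protein. For Sup35, the soluble fraction, s, is the signal entering an SDS-polyacrylamide gel after heating in SDS at 53°C divided by that after 100°C. Confirm that Ure2 polymers survive the lower treatment and dissolve fully in the higher, adjusting conditions if necessary. With the validated tracer, binding equals co-captured chaperone / [captured Ure2 × (1 − s)].

Finally, test a small or absent shift by following seed recovery in tracer-free cells. The Sup35 conditions, 3 mM guanidine hydrochloride for about 12 hours, are a starting point, but treatment must end before cells are cured. Wash out the drug and count seeds over time. With conversion unchanged, delayed recovery, larger polymers and more soluble protein indicate impaired fragmentation. Steady-state counts may overlook this defect, whereas weakened Hsp104 may accentuate it.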